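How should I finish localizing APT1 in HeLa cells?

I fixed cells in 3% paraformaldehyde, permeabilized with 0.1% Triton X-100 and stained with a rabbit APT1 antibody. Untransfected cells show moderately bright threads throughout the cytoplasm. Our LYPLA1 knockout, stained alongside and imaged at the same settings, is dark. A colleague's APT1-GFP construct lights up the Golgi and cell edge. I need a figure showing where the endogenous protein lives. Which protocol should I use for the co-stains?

An immunofluorescence image forms wherever an antibody can reach and bind something in the fixed cell. Endogenous APT1 sometimes gives no specific signal after Triton, probably because its epitope is masked. Wild-type and knockout cells then look alike, and denaturing retrieval with SDS and heat is worth trying.

Your threads, however, disappear in the knockout. The antibody is already reaching APT1, so keep your Triton protocol. Retrieval would only add the risk of losing cells or extracting protein.

1. Fix wild-type and knockout cells on glass coverslips in 3% paraformaldehyde as before, for example for 20 minutes at 37°C.
2. Wash three times in PBS, quench for 10 minutes in 50 mM ammonium chloride, and wash three more times.
3. Permeabilize for 5 minutes in 0.1% Triton X-100, then rinse in PBS.
4. Use your usual block, such as 0.5% BSA in PBS overnight at 4°C.
5. Apply the rabbit APT1 antibody with mouse anti-TOM20 for mitochondria or, on separate coverslips, mouse anti-GM130 for Golgi. Keep your working dilution and incubation time, then wash three times.
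6. Add the secondary antibodies for 30 minutes at room temperature, wash three times and mount.
7. Image both genotypes at identical settings, checking organelle shape and overlap with each marker.

The threads will probably follow TOM20. Your colleague's pattern is no reason to change course, because a fluorescent protein tag appears to shift APT1 toward the Golgi and plasma membrane.

Labs have had mixed results on this location, so check yours by fractionation. Mitochondrial APT1 should enrich with TOM20 in gradient-purified mitochondria depleted of tubulin and GM130. With equal protein in each lane, that blot measures enrichment and will not tell you what share of the total is mitochondrial.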